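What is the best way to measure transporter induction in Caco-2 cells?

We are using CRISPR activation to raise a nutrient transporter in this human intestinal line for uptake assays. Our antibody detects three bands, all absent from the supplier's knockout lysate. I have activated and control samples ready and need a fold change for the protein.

Quantify each band separately, because vanishing in a knockout does not guarantee rising with activation. In mouse neurons probed with Immunogenes anti-CB1, activating Cnr1 can raise the faint 45 kDa band two- to fivefold while the dominant 33 kDa band stays flat. The strongest band or the sum can thus hide induction.

Results across labs are mixed, and any of your bands might respond. Run a pilot within the linear range, dividing each loading-normalized band by its own control mean. Choose your readout, confirm it in independent samples and report all three.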